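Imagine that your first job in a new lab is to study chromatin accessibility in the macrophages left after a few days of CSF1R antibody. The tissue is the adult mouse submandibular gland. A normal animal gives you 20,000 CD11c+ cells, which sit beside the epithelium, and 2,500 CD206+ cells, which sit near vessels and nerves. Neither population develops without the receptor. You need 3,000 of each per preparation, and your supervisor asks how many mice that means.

You may want to knock the same percentage off both and call it settled. But a mutant tells you what a cell needed while developing. A few injections ask what an established cell needs this week, and two populations can answer differently.

We expect AFS98 to remove most of the CD11c+ cells. For CD206+ cells, the evidence is mixed. They can be relatively spared with 0.75 to 1.4 mg in total intravenously, and can fall markedly with 3 mg intraperitoneally. Please don't conclude that dose explains it. Route, sex, timing and gating also vary between labs, and none has been tested as the cause.

So draw two columns. At the top, put your untreated yields from mice of the right age. Underneath, write a pessimistic guess at the fraction remaining, somewhere from 0.05 to 0.2. Let's use 0.1. Multiply, and you have 2,000 and 250 cells per mouse.

Now take your 3,000 cells, multiply by a safety factor of 1.5, and divide by each yield. Rounding up gives three mice and eighteen mice. You need both populations, so you budget for eighteen.

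Here comes the step that matters most. Treat a few mice exactly as you intend to, give a few others isotype, and count each population per gland. Treated divided by control replaces your guess. Suppose that came to 0.05 for CD11c+ cells and 0.8 for CD206+ cells. Your yields would be 1,000 and 2,000, you would need five mice, and the common population would have become the scarce one.

Why insist on separate, absolute counts? The total mostly follows the big population, and the small one's percentage can soar without a single new cell.

Last, stain sections for F4/80 and CD163, because a cell missing from your tube may simply have stayed in the tissue. Once the sections and counts agree, give your supervisor the final number.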